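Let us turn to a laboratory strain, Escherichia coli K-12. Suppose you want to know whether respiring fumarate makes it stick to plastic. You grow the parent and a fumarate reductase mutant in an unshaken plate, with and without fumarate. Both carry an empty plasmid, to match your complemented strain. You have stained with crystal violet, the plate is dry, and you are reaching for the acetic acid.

Put the bottle down and photograph those wells from the side and below. Score the waterline ring and the bottom film separately, because fumarate may act mainly at the bottom, where oxygen is scarce. An empty plasmid can fatten the ring, and solvent pools the two. If the bottom holds a tenth of the dye, doubling it lifts your reading by only ten percent. Not every strain need behave this way, so also run parent and mutant without plasmid, with and without fumarate. Under a heavy ring, a flat total leaves your question open.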